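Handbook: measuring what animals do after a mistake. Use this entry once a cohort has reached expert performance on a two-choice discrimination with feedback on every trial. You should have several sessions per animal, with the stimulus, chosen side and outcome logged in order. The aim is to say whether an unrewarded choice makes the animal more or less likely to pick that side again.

1. Fit a hidden Markov model with a logistic choice rule per state (GLM-HMM) first. Disengaged animals repeat one side and supply disproportionately many errors, so pooling can turn switching into apparent repetition.
2. Label trials engaged when a steep, accurate state has posterior probability above 0.8, which excludes ambiguous trials.
3. Regress choice on stimulus, bias and seven lags of rewarded and unrewarded choices, separately by engagement. Keep the original lags so that histories stay true.
4. Check for flat positive error weights and repetition rising over consecutive errors, because both suggest remaining contamination.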